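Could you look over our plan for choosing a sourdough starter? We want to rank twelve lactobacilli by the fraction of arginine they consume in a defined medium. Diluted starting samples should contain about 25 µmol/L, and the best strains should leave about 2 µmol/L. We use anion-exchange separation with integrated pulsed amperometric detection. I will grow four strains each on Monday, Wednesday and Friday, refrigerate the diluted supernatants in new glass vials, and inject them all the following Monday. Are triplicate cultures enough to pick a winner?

Change the vials first, because replication will not stop this schedule from favoring Friday's strains. Although glass is often blamed for adsorption, here unwashed glass adds a peak that merges with weakly retained arginine. It builds up during refrigeration, from roughly 0.5 µmol/L initially to roughly 2.5 in a week. Monday's best strain could appear to leave twice what it really does, and injection-day standards would not correct that.

Put all supernatants, standards and blanks in polypropylene. Beforehand, inject water from both vial types, fresh and after seven refrigerated days, since my figures are thinly supported and your stock may differ. Express each peak as apparent arginine, b. The percentage error is about 100 × b/C for a true in-vial concentration C, so a 5% limit at 2 µmol/L needs b below 0.1 µmol/L. Dilute the final samples less if necessary.

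Repeat standards through the run, check for 90–110% recovery from uninoculated medium spiked at three levels, and confirm its arginine peak by an independent separation. Then rank by 1 − final/initial, using dilution-corrected concentrations.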